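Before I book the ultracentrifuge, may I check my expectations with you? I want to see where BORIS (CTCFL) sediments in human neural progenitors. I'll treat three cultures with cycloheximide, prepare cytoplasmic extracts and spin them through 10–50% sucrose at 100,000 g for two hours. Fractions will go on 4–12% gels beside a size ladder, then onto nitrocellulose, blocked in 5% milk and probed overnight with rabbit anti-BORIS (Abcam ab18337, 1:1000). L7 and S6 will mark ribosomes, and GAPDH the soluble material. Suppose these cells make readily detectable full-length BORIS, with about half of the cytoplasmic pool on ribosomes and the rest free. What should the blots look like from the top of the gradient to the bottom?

Your gradient separates BORIS by the size of the complex carrying it, while the denaturing gel separates it by its own size. Its position across the lanes will therefore report association, but its band height should stay constant.

I did consider whether the antibody might also recognise CTCF. The two proteins share similar zinc fingers, but their termini differ substantially, and CTCF is mainly nuclear. CTCF also runs at roughly 130–140 kDa, against roughly 75–85 kDa for BORIS, so your gel and ladder would readily distinguish them. Confusion would require an abundant cytoplasmic CTCF fragment of just the right size, which is unlikely.

Two hours at 100,000 g is a fairly gentle spin, so the ribosomal peaks may sit higher and closer together than in some profiles. It should still move ribosomes away from free protein, and L7 and S6 will show how far they travelled.

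Expect a strong BORIS band at roughly 75–85 kDa in the first few fractions, alongside GAPDH at about 36 kDa. GAPDH should then fade, with S6 appearing at 40S, L7 at 60S, and both continuing through 80S and the polysomes. BORIS should reappear or persist in the ribosomal fractions, fading as the markers do towards the bottom. With equal proportions of each fraction loaded, those lanes should sum to about half the BORIS signal, although each may look fainter than the top lanes because that half is spread more widely. I would go ahead and book it.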